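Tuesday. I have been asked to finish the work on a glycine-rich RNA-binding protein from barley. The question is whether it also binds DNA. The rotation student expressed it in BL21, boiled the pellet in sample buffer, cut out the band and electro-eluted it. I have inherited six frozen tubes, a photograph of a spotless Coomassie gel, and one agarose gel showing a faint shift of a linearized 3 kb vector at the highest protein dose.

Nobody has stained this preparation on its own for nucleic acid. An RNA-binding protein can bring E. coli RNA through all those harsh steps, and Coomassie would never tell me. If RNA is covering the binding surface, simply repeating the gel will give me the same misleading answer.

First I'll see what is there. Three 500 ng samples get half an hour at 37°C, one with buffer, one with DNase I (2 units), and one with RNases A and T1 (0.5 and 20 units). A stained 1% agarose gel will show which enzyme removes which band.

What I most need to learn is whether removing RNA changes the shift. I'll thaw one tube and split it, so the halves are the same age, since RNA can decay in the fridge. One half gets the smallest effective RNase dose, and the other gets a mock incubation. Neither gets DNase, which would destroy my vector later. Another tube stays untouched for RNA-binding controls.

I can't interpret a weak result unless that cleanup works. I'll spin the digest, check that the protein is in the supernatant, and look for residual RNA on a gel. After removing digestion products, I want an A260/280 near 0.5–0.7. If I get a precipitate or stubborn RNA, my fallbacks are anion exchange or 4–8 M urea washes on a column followed by refolding, though I don't know how either affects DNA binding.

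Then I'll titrate both halves, starting at 0.1–0.8 µg against 10–15 ng vector for 30 minutes at 37°C. I need vector alone and vector with every carried-over RNase level, because RNase A can shift DNA. Both halves also run without vector, since bacterial DNA survives digestion and may migrate more slowly afterward.

I'll call it binding if free vector fades as protein rises and the controls cannot explain the new band. I can't predict how much this protein will gain, and I won't claim specificity or binding in barley cells.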